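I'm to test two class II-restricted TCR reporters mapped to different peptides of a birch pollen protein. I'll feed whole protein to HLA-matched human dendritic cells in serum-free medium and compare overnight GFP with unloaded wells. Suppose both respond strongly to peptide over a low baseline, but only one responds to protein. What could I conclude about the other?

I'd be drawing a conclusion from an addition that changed nothing. That can mislead when the system has a supply of its own, because the control is then already treated. With a ubiquitous self protein such as Ro60, dendritic cells may present their own copy, so a true responder fires unloaded and shows little rise. That would call for HLA blockade on unloaded cells and a comparison with monocytes.

But it requires an internal source, and human cells don't make birch proteins. My unloaded wells really lack this antigen. Peptide would show that the reporter works, and its companion would show that protein gets in and is processed. I'll use the ordinary comparison, and read that outcome as suggesting that these cells generate this epitope poorly.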